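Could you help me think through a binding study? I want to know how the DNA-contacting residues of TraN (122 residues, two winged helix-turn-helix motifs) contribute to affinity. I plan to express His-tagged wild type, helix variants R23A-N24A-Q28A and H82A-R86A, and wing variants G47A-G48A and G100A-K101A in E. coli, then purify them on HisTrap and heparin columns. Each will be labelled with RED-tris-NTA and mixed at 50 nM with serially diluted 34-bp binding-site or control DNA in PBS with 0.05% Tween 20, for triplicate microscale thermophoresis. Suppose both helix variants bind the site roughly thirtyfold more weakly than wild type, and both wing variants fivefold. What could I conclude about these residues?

Winged helix-turn-helix proteins typically place a recognition helix in the major groove and a wing over the neighbouring minor groove. The contacting residues face outwards, so replacing them usually leaves the hydrophobic core intact.

Could two or three substitutions together misfold TraN? That would generally require disrupting its packing or secondary structure, whereas you are changing exposed positions, and alanine suits helices well. Soluble variants that purify normally on heparin and still prefer the site to control DNA would make global misfolding an unlikely explanation. Replacing wing glycines can alter the local turn or crowd the groove, but that close fit is part of what those residues contribute.

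You could conclude that all four residue groups contribute to binding, with the helix substitutions costing more than the wing substitutions in both motifs. At room temperature, thirtyfold corresponds to roughly 2 kcal/mol of binding free energy and fivefold to roughly 1 kcal/mol. These values apply to each substituted group, and fit the helices providing the main contacts, with the wings adding support.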